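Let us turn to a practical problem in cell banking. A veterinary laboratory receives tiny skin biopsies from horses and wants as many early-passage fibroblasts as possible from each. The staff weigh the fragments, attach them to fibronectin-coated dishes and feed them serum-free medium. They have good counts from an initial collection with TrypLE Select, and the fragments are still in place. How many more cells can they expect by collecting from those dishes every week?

You might answer that each week should be at least as good as the first, since the tissue is now established. But think about what a cell needs in order to leave a fragment. It has to pull on something. You supplied fibronectin for that purpose, and then you bathed it in a protease. With serum, fresh attachment proteins would settle on the plastic at the next feed. Without serum, the floor may stay slippery, and later harvests can dwindle while the tissue is perfectly capable of supplying cells.

The habit to learn is to replace the coating whenever you harvest and keep the tissue. Begin by drawing off the medium and rinsing with calcium- and magnesium-free saline. Give 1× TrypLE Select at 37°C just long enough to lift the outgrowth, up to seven or eight minutes. Dilute it, take your cells, and rinse again without knocking the fragments loose.

Now comes the part to write down. Flood the surface and fragments with fibronectin at 10 µg/mL in saline, and wait 30 minutes. Try 5 mL for a 100 mm dish, at 37°C. Then swap in complete serum-free medium, return the dish to the incubator, and harvest when it approaches confluence. Alternatively, include the same concentration of fibronectin in the new medium.

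Keep using your microscope. You want an advancing edge of spread cells. Balls of cells surrounded by naked plastic suggest poor attachment, especially if a time-lapse shows cells venturing out and returning.

I should caution you that this explanation is inferred from sparse observations in heart cultures, and it may depend on the setup. For horse skin, test it. Share tissue from several animals by weight across ordinary feeding, recoating and supplemented medium. Calculate viable cells per milligram, divide the second harvest by the first, and plan your bank from those figures.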